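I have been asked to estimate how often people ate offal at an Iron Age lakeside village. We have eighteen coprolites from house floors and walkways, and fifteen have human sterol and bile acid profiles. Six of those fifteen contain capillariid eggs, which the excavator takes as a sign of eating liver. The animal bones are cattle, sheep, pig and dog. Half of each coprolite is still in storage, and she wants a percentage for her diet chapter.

Six out of fifteen is easy arithmetic, but it assumes that people produced all fifteen. Dogs lived here, and a coprolite with convincingly human lipids can be full of dog DNA. I could end up describing scraps thrown to dogs.

I need host DNA from all fifteen, including those without eggs, since they set my denominator. I will extract about 0.25 g from each interior and shotgun sequence roughly 2–4 million reads. After deduplicating reads of at least 24 bases, I will assign them by lowest common ancestor against a broad database including dog, human and livestock.

I will report dog reads (D), human reads (H) and D/(D+H). With no validated cutoff, I need blanks, sediment and securely attributed coprolites for comparison. I will also check for short fragments and terminal C-to-T damage, and consider eaten dog meat or contamination.

Only specimens whose lipids and authenticated DNA both indicate people will enter her percentage. Dog-dominated ones become "possibly canine", and failures remain "producer unconfirmed". Their eggs suggest only that a person or dog ate animal tissue.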